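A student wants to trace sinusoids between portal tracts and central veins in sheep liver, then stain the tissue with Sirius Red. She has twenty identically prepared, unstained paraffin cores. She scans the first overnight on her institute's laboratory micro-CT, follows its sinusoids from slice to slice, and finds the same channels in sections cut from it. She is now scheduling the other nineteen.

**How does contrast arise in these images?** It comes from small density differences between tissue and wax, which some laboratory scanners resolve and others miss.

**When would another preparation be warranted?** If narrow cores, long scans, drift correction and phase retrieval still left sinusoids indistinct, she could freeze-dry fixed liver and embed it after scanning, losing perhaps 70% of its volume.

**What should she do?** She should continue in paraffin, because her first core shows the channels and histology confirms them. Since outcomes vary across laboratories, she should recheck if she changes scanners.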